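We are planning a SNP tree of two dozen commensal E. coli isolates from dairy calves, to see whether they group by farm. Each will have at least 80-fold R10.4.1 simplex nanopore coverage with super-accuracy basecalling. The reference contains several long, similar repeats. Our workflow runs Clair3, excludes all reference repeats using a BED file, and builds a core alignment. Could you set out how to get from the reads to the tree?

The usual approach is to call variants and assume the reference base at well-covered positions without a call. Its weak spot is repeated sequence: in E. coli ATCC 25922, Clair3 and most other callers miss real SNPs in a long, variant-dense repeat pair, despite deep, accurate reads. Anyone whose conclusion rests on a repeat copy therefore needs support from reads anchored in its unique flanks.

Your BED file removes the repeats before the tree is built, so nothing missed inside them can affect it. Go ahead with your normal workflow.

1. Apply your routine checks of read quality, yield and sample purity, and record the basecalling model.

2. Align each isolate to the complete reference with minimap2 using a nanopore preset, then sort and index the alignments.

3. Run Clair3 with the appropriate R10.4.1 super-accuracy model and your usual bacterial settings. Apply the same quality filters to every isolate. Its standard calls remain suitable in single-copy regions even where SNPs are densely packed.

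4. Make a sequence for each isolate by applying its passing SNPs to the reference. Replace poorly covered positions and failed calls with N, so that missing data are not counted as matches.

5. Apply your existing repeat mask to every sequence, and retain the positions that meet your normal definition of the core genome.

6. Handle recombination as you ordinarily would, calculate pairwise SNP distances and infer a maximum-likelihood tree with bootstrap support. Describe the distances as SNPs in the repeat-masked core genome.

There is no need to add anchored-read counts, Medaka calls or assemblies of the repeats, since you would be resolving positions that step 5 discards. Build the tree from the masked Clair3 alignment, label its tips by farm and read the grouping from the well-supported branches.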